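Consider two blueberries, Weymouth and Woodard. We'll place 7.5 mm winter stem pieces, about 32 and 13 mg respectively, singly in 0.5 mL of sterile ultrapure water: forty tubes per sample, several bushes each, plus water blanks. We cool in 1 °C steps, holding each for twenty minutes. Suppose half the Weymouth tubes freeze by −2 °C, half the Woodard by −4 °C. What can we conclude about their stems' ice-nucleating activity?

Each stem piece is cut, submerged and then cooled over an hour or more. Its cut surfaces wet and leak a little solute, and its nucleating sites then wait twenty minutes at each temperature until the most active one freezes the tube. Soaking could alter those sites, but dormant tissue held cold for so short a time is unlikely to change much. Even a milligram of leached sugar in 0.5 mL would lower the freezing point by only about 0.02 °C. The assay should therefore reflect the nuclei present at sampling.

The more serious question is size, since a Weymouth piece has about 2.5 times the mass and thus more chances of carrying a good nucleus. Half the tubes freezing corresponds to about 0.7 active nuclei per piece, or roughly 22 per gram at −2 °C for Weymouth and 53 per gram at −4 °C for Woodard. For mass alone to explain the gap, the number of active nuclei would have to rise only 2.5-fold over those two degrees. At such warm temperatures, biological nuclei usually increase much more steeply, often by roughly tenfold per degree, which would make the mass effect about half a degree or less. Surface area differs even less than mass.

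The planned data also allow a direct check. If activity per gram were equal, about a quarter of the Woodard tubes would be frozen by −2 °C. A fraction well below that would confirm a difference per gram.

Provided the blanks remain liquid over this range, both stems carry efficient ice nuclei, and Weymouth's are the more active, with median freezing about 2 °C warmer at the assay's 1 °C resolution. Piece size probably contributes only a small part of that gap. The result does not identify the nuclei as plant or microbial, or rank the cultivars for cold hardiness.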